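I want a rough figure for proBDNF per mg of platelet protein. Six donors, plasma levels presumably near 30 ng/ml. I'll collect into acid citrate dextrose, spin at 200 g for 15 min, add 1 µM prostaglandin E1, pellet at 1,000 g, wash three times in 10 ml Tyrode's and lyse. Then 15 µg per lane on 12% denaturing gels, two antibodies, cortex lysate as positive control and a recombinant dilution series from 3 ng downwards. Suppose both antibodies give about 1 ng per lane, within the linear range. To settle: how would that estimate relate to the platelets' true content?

One nanogram in 15 µg is about 67 ng/mg, so I want to know whether anything adds to or removes that nanogram. Plasma is the obvious outside source, but at 30 ng/ml I would need 33 µl per lane. That would carry roughly 2 mg of protein, over a hundred times my whole load. After three washes, carryover is negligible.

Could the handling empty the platelets? Tubes and pelleting can activate them, and prostaglandin E1 washes out. However, citrate, acidity and prostaglandin protect the first pelleting, its ethanol or DMSO vehicle is only a trace, and these spins are gentle. A twofold error would require losing half the proBDNF, which is unlikely if the pellets resuspend smoothly. Detergent then releases the contents, with the usual protease inhibitors limiting cleavage.

Tyrode's could affect my denominator if I supplemented it with albumin, which would count as platelet protein. The plain buffer contains none, so I only need to keep the last wash that way.

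I would therefore expect the estimate to reflect the platelets' true content, at roughly 70 ng proBDNF per mg of protein. Blot calibration probably makes that good to about twofold, which is adequate for a rough figure.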